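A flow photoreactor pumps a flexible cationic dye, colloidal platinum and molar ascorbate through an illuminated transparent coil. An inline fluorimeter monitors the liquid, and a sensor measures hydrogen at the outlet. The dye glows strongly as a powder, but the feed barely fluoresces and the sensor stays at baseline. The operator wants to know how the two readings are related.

Fluorescence yield is Φ = kr/(kr + km + ko), where the rate constants describe radiation, molecular motion and other decay. In dissolved dye, km dominates, starving both emission and electron transfer. Packing lowers km, but requires suitable counterions. Ascorbate can dissolve the dye despite supplying high ionic strength, whereas charge-diffuse iodide joins the aggregate.

Therefore, titrate sodium iodide into the feed until Φ plateaus, trying around 25 mM, and confirm particles microscopically. Platinum remains active. Mix quickly without annealing, which can cost roughly tenfold in rate. Evidence covers one dye family, so verify against an iodide-free feed.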